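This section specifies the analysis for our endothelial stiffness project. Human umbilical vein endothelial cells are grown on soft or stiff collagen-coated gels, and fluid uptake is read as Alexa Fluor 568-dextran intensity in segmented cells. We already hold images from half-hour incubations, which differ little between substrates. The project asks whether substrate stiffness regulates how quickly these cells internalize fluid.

The existing images will be classified as measurements of net content. If soft gels reduce both internalization and release, cells on them could finish half an hour with a normal load despite a large entry defect.

Our test of stiffness will instead use gels exposed to 1–2 mg/mL dextran for 60 seconds. Dim images will be remedied with better detection or more dextran, keeping the exposure brief. We will also collect 30-second, 3-minute and 10-minute samples, confirm that uptake is roughly proportional to time near one minute, and plot the soft-to-stiff ratio against duration.

Release will be a separate endpoint. Parallel cultures will be loaded for two hours, washed, and sampled every minute for five minutes in unlabeled medium, with each substrate normalized to its own starting signal. The initial fractional slope gives k, and the entry pulse must stay below 0.2/k on both substrates. Long loading can underestimate early recycling, so the linearity check takes precedence.

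We have not established these kinetics in endothelium. Longer incubations will be accepted if uptake proves linear throughout them.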